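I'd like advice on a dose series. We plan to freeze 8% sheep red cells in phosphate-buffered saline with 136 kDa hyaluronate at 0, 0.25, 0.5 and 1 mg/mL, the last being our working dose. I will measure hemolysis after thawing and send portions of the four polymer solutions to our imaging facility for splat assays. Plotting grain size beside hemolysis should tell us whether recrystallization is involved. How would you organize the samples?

Send the facility the cell suspensions as well. As planned, your hemolysis curve would come from samples with cells and your ice curve from samples without them. At your working dose, hyaluronate alone leaves grains looking like those in buffer, but with 8% sheep red cells they end up about 40% smaller. A flat curve from the polymer solutions would mislead you.

Prepare every dose, including zero, in two versions. One has no cells, and the other gets 400 μL of washed cells added to 5 mL. Make at least three independent sets. Ask for identical splats, a 20-minute hold at −8 °C, and the mean of the ten largest grains per field. Supply a proven inhibitor in both versions too, because a flat curve is credible only if that control works in each.

Divide each grain size by the zero-dose value from its own series and plot both curves. This will also show whether the effect extends to your lower doses. Agreement with hemolysis won't prove that smaller grains cause the protection, but if grain size falls in the suspensions, keep recrystallization in play and continue with cells present.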